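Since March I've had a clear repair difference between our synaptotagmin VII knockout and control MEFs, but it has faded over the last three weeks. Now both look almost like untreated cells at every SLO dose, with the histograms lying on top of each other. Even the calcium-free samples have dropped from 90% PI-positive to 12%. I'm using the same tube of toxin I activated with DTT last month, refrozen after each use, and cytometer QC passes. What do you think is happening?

Your SLO has most likely lost activity. Calcium-free cells can't reseal, so the drop from 90% to 12% means they are barely being injured. SLO reoxidizes as DTT decays, and repeated thawing also denatures it.

Titrate a new vial on calcium-free control cells, alongside the old tube with and without fresh DTT (10 mM, 10 minutes at 37°C). Rescue by DTT points to oxidation, but I'd replace the tube regardless. If new toxin also fails, remake the calcium-free buffer with EGTA and wash out all serum, since cholesterol neutralizes SLO.

Store single-use aliquots at -80°C and activate just before use. Repeat the knockout comparison at the lowest dose giving 80 to 90% PI-positive without calcium, since your March dose may not carry over.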